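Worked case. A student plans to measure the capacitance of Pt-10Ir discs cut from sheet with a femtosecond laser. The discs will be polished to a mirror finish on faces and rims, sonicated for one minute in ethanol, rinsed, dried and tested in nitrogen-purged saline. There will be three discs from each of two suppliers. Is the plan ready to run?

Dissolved oxygen could add unwanted current, but the nitrogen purge deals with it. A subtler question is whether cleaning will carry off part of what is being measured, since treatments seldom confine themselves to their targets. A chelator used to strip part of an enzyme from cyanobacterial membranes, for instance, also releases their loosely attached light-collecting antennae.

Such a loss requires something fragile. On Pt-10Ir laser-textured near 10 J/cm², a minute of sonication can snap off 5–10 µm pieces, reducing capacitance and charge storage with no obvious damage. Those surfaces are better cleaned with a CO₂-snow jet.

These discs, however, are polished after the laser has done its work. Smooth metal has no such projections, and the bath simply removes polishing residue. The student should sonicate as planned.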